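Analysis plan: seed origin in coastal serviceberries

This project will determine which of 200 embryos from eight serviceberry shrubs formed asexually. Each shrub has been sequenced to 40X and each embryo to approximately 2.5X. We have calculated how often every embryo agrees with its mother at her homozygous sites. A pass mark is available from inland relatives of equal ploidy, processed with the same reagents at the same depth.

Background mismatch in shallow sequencing can vary with genotype despite matched ploidy and processing, so the inland pass mark could make genuine clones appear outcrossed.

We will therefore sequence three new libraries from each shrub's DNA at 2.5X and plot their match scores by mother. Shrubs that agree will share a fifth-percentile cutoff, and low scorers will be modeled separately. Families failing throughout will remain unassigned until their replicates are available. Embryos that score like those replicates will be reported as showing no evidence of foreign alleles.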